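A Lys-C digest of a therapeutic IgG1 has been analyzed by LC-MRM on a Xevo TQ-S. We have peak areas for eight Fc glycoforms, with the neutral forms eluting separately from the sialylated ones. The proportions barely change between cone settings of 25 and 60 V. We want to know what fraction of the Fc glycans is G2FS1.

Suppose N parent ions form and a fraction f loses sialic acid. Assuming equal response, the areas at the parent's retention time are P ∝ N(1 − f) for G2FS1 and D ∝ Nf for G2F. Thus F = D/(D + P) estimates the loss. If breakage happens during spraying and drying, cone voltage and offset need not affect f, so a flat ramp is compatible with substantial undercounting. Therefore, vary desolvation temperature, desolvation gas flow and the weaker factor, capillary voltage, in a factorial design. Quantify where F is smallest and P remains adequate.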